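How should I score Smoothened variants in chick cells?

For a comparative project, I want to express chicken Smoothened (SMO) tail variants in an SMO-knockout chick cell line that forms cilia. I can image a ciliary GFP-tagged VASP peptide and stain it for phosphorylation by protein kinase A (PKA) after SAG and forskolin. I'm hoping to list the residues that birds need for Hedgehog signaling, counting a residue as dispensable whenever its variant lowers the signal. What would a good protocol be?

Measure GLI1 mRNA too, or your scoring rule could label an essential residue dispensable. In mouse fibroblasts with inducible SMO, the pseudosubstrate mutant W622A/R632A/R633A lowers this signal after SAG but doesn't induce Gli1. Whether that holds in chick cells is open, and labs don't all get the same result, so test it in your line.

1. Set up knockout cells, wild-type rescue and each variant, all with and without SAG. Collect images and RNA for every condition, and check that ciliary SMO levels match among the expressing lines.
2. Consider adding the chicken counterpart of mouse A635S. In mouse fibroblasts it fails to induce Gli1 and suppresses less than wild type, though you shouldn't assume it equals null. Confirm its behavior in your cells. Don't count on the triple mutant as a negative control for suppression.
3. With no SAG present, titrate forskolin to an intermediate response and make sure the PKA inhibitor H89 blocks it.
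4. Start from the conditions that work in mouse fibroblasts, which are 100 nM SAG for 24 hours and then 100 nM forskolin for 15 minutes. Adjust forskolin according to your titration.
5. Draw ciliary masks from GFP. Remove the surrounding background from each channel, then divide phospho-VASP by GFP.
6. Compare SAG-treated wild type with knockout on both readouts. If they don't differ, fix the assay before scoring anything.
7. Tabulate suppression and GLI1 induction separately. For variants where they conflict, a SAG dose series beside wild type is worth trying first, although nobody has established that it reveals a partial defect.

Where the two measurements agree, trust that for those variants and conditions only. Build your list of required residues from GLI1 induction. If a variant lowers the signal but leaves GLI1 uninduced, report both findings and keep its residue on the list.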